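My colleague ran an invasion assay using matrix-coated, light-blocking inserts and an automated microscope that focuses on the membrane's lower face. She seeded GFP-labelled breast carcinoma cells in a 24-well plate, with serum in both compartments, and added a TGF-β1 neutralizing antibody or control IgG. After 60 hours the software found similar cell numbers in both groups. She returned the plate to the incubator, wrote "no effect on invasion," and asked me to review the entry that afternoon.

The entry goes further than the measurement allows. A microscope focused on the membrane counts cells that crossed and remained there, just as a manual stain does. Cells that let go sink out of focus. Sixty hours in serum gives them ample opportunity, and blocking TGF-β1 may increase their number without changing the membrane count. Evidence for that covers few cell lines, so she needs to measure the loss in her own.

The priority is to save the plate and examine its lower wells.

1. She should reimage the membranes so that all counts share a time point, then lift the inserts out gently.
2. She should spin down the medium from each lower well and count living cells in the pellet.
3. She should fix the floors in 70% ethanol, give them two gentle PBS washes, and count about eight random fields at 100×. Ethanol can quench GFP, so phase contrast or a nuclear stain is safer. Sparse or patchy floors should be scanned whole.
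4. She should multiply each field mean by the ratio of surface area to field area. Her floors are about 1.9 cm², nearly six times the 0.33 cm² of a 6.5 mm membrane.
5. She should list membrane cells, U, beside floor and floating cells, D. Their sum estimates crossing, and D/(U + D) is the fraction the imager overlooked.

If the antibody raises D while U stays level, more cells have accumulated past the barrier and the entry must change. If D is negligible in both groups, her readout was adequate.

A confirming run should keep serum matched and use separate wells for 24, 48, and 72 hours. It should include viability checks and mitomycin C titrated to halt division without toxicity, since cells can multiply or die after landing. Extra floor cells would not establish faster movement, which she could test by wound closure.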